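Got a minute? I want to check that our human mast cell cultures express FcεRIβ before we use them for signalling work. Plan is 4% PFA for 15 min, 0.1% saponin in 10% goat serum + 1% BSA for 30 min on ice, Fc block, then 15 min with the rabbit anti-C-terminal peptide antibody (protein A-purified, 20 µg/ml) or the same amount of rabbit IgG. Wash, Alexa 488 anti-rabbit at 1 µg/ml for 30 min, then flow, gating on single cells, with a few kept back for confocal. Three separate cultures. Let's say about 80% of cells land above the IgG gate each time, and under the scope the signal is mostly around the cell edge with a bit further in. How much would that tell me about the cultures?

Let's start with what glows: Alexa 488 reports wherever the secondary has stuck. Opening the cells exposes fixed proteins and heparin-rich granules, which can hold antibody non-specifically. But our matched rabbit IgG meets the same interior, with the same secondary and autofluorescence. If β were absent and stickiness were all we had, we'd expect largely overlapping histograms and granular or diffuse cytoplasmic staining. Getting 80% above the gate with a bright rim is hard to explain that way.

Could Fc receptors give us that rim? We've blocked them, and any remaining binding should also appear with control IgG. A cross-reaction peculiar to this antibody would escape that control, but it would need to mimic β's location in cells already expected to make β, so it's the less likely reading. Staining at the edge with a little inside fits plasma membrane receptor plus a pool in transit.

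So we'd have good evidence that all three cultures express FcεRIβ in most cells, mainly at or near the plasma membrane, which is enough to go ahead with the signalling work. We shouldn't call the other 20% negative, since dim cells overlap the control. Keep saponin in the antibody and wash steps, because the epitope is cytoplasmic and permeabilisation is reversible.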